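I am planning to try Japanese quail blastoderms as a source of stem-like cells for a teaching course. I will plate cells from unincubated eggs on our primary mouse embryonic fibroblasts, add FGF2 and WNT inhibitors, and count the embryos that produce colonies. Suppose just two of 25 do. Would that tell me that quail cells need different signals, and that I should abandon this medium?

Colony yield can depend heavily on the feeder. With stage X Rugao yellow chicken cells in FGF2 and WNT inhibitors, roughly one embryo in ten succeeds on primary mouse fibroblasts, but most or all succeed on STO. Quail may or may not behave likewise, so my low count would not settle anything about signals.

I will pool spare quail blastoderms and seed one embryo's worth per well on both inactivated feeders, matching medium and live feeder density. After two to three days I will score colonies, and adopt STO if it clearly wins.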